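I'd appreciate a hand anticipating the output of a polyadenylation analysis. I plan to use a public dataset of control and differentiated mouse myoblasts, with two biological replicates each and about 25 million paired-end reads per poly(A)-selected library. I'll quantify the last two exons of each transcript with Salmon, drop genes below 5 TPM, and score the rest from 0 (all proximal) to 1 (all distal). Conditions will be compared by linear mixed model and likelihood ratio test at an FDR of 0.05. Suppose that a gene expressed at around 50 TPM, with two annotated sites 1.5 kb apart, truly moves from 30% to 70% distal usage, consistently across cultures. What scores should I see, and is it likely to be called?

I'll start with the molecules. Both isoforms carry poly(A) tails, so both should be captured. Fragments from the shared region could come from either, while those from the 1.5 kb extension identify the distal form. Discarding the upstream exons loses little information about that choice.

Do enough fragments survive to be counted? With 25 million pairs and an average transcript of roughly 2 kb, 50 TPM gives about 600 fragments per kilobase. The extension should therefore collect roughly 280 fragments at 30% distal usage and 650 at 70%, with hundreds more in the shared region. That suggests sampling error of roughly 0.03 to 0.05 per library. It would need to be several times larger to obscure a shift of 0.4, as it could be in shallow libraries or near the expression cutoff.

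Next I wonder whether part of each molecule gets left behind. Poly(A) selection of partly degraded RNA favors 3′ ends, which can distort coverage of the shared region relative to the extension. Restricting the analysis to the last two exons limits this, and similarly prepared libraries should be biased in the same direction. Erasing the shift would take severe degradation or a large quality difference between conditions, and nothing here suggests either. Salmon then corrects for effective length, so the longer isoform is not overcounted simply for yielding more fragments.

I expect scores near 0.3 in controls and 0.7 after differentiation, a difference of about +0.4. Two replicates limit power for subtle changes, but a shift this large and consistent is likely to be called at an FDR of 0.05.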